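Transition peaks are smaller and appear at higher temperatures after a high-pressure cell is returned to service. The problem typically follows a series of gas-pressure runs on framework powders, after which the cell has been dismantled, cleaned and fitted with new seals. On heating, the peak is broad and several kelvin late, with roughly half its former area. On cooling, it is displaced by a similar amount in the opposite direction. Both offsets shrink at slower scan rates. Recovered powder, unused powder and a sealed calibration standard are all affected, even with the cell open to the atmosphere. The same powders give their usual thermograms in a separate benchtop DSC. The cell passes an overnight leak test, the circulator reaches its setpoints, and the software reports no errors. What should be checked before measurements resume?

Check the thermal contact between the sample, cell and heat-flow sensor, which was probably disturbed during reassembly. Opposite offsets that shrink at slower rates indicate thermal lag, while the lost area suggests that heat is bypassing the sensor.

The likeliest fault is that the cell no longer sits fully home, or that cleaning removed heat-transfer paste. Compare its seating with the reference side, check the new seals' thickness, and look for a missing spacer or reversed insert. Clean the contact faces, renew paste only where specified, and tighten to the recommended torque.

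Next, check that the sample holder sits flat, without powder or seal fragments underneath, and that any removable temperature probe is at its original depth.

After each correction, run the sealed standard at ambient pressure at 1, 2 and 5 K/min. Onset plotted against rate should regain its former slope, and the enthalpy should be within a few percent of its certified value. If not, try a spare cell. Recovery implicates the original cell, while no change calls for a sensor inspection by the manufacturer.

Recalibrate only once contact is restored, then repeat the leak test and any affected measurements. Recording the seating depth and running the standard after every rebuild should catch a recurrence.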